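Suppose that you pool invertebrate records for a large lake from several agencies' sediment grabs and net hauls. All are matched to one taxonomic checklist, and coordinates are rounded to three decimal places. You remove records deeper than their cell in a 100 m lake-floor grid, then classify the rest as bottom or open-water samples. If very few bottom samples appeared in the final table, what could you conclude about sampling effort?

Model answer. Inconsistent naming is the obvious concern with pooled data, but the shared checklist deals with it.

More important is that one of the classes being counted lies exactly at the limit used for rejection. A class in that position can be thinned by tiny measurement errors, while classes far from the limit pass untouched.

Here, a grab with slightly displaced coordinates may be compared with a shallower patch of floor and be removed. A haul well above the bottom survives the same displacement. The table would then understate bottom sampling, so it cannot by itself show that agencies have neglected the lake bed.

In marine compilations, the pixel rule can discard about half of depth-bearing records, mainly on the shelf, and leave only about 5% of the remainder benthic, probably for this reason. A coarse contour check may reject just 0.3%. Even marine findings are mixed, so for a lake this is a suspicion to test.

Return to the unfiltered data. Choose a contour separating shallows from deep basin, and exclude records claiming basin depths at shallow positions. As a separate operation, flag records lying below their cell by more than the reported depth accuracy. Tabulate those flags by gear and station: if the filter created the shortage, grabs should be heavily represented. Report each check's count before drawing any conclusion about effort.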